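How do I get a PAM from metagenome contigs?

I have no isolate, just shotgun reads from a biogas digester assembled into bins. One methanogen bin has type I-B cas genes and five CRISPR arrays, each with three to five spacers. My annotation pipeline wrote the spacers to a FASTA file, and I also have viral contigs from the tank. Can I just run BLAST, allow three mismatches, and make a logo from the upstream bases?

A logo made that way could omit your real targets and show the wrong positions for any that survive. With few repeat copies, in contigs as in finished genomes, a finder can assign part of the repeat to every spacer. An extra k bases contribute roughly 0.75k mismatches, so six would usually exceed your limit. If they are at the 5′ end, the PAM falls inside the supposed protospacer, and taking more upstream sequence won't help. Step 2 below matters most.

1. Pull out the arrays with their neighboring DNA and sort them by repeat family. Set their direction from transcript reads or a characterized related repeat, since predicted directions can be backward.

2. Within each family, line up the unique spacers at their 5′ ends, then at their 3′ ends. For each column, divide the count of the commonest base by the number of spacers. Several consecutive terminal values near one indicate leftover repeat, ending where the values fall. Don't trim for one conserved base.

3. Transfer that block to the adjacent repeat. Lengthen the outermost copy equally, even if it diverges. Check that internal repeats match each other and any characterized relative. If the ends already vary and the repeats are complete, change nothing.

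4. Where arrays are neighbors on a contig, align the gaps between them. Decayed repeats there may reveal additional spacers.

5. Search viral and plasmid sequences with CRISPR arrays masked. Extend hits across the whole corrected spacer, and only then filter. Collect about ten bases on both sides from the strand matching the spacer, deduplicate, and plot both flanks.

Expect a motif immediately 5′ of the protospacer, backed by several different spacers. Mismatches piled at one end suggest the boundary is still wrong. A motif on the other side suggests reversed orientation.

Evidence on how often finders do this is thin, but step 2 checks your own data in minutes. Call the PAM putative until it passes an interference assay.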